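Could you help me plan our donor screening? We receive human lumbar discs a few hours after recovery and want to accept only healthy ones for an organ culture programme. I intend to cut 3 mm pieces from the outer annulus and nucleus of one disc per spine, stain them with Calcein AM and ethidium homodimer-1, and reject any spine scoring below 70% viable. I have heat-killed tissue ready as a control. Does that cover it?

You could end up rejecting healthy spines. Even in pieces that small, calcein can miss living outer annulus cells while ethidium stains dead ones, turning roughly 90% viability into a few percent. Heat-killed tissue cannot show this.

First, stain the freshest healthy tissue available from each region as live controls. If any reads below about 85%, try Collagenase P (1 mg/mL, 1 hour, 37°C) before staining, treating controls and samples alike. That recipe rests on limited bovine work, so confirm that live human tissue reads high and killed tissue near zero before applying your cutoff.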